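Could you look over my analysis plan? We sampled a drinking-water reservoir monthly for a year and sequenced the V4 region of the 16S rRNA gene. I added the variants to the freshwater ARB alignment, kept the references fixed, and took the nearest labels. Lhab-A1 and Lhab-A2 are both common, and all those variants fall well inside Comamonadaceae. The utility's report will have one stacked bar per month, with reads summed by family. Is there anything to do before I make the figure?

Go ahead with your current assignments and sum the reads. A curated alignment and its labels can mislead when you need to separate closely related genera, because a few misaligned bases can change the branching. Lhab-A2, for example, appears to mix *Limnohabitans* with relatives of *Polaromonas*. A genus claim would therefore call for realigning references and reads together, including all neighbouring genera, and comparing sequence lengths. Your bars show families, however, and both parts of Lhab-A2 belong to Comamonadaceae. Moving reads between those genera would leave every bar unchanged.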